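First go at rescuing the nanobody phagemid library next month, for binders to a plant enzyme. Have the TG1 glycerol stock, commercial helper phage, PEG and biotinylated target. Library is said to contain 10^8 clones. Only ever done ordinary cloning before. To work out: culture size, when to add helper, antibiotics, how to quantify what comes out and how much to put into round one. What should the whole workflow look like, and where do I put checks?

Allow three days for rescue and titering. Inoculate about 500 mL of 2xYT containing 2% glucose and 100 µg/mL ampicillin (assuming an ampicillin-resistant phagemid) to an OD600 of 0.05. Plate dilutions to confirm at least 10^9 viable cells, and check 20 colonies by PCR, hoping for over 80% with inserts.

Grow at 37 °C to OD600 0.5, when the pili needed for infection are abundant. Take 100 mL, add helper at 10 to 20 phage per cell (roughly 5 × 10^11), and leave 30 minutes still, then 30 shaking gently. Plating on ampicillin with and without kanamycin checks infection. Pellet and resuspend in 500 mL with ampicillin and 50 µg/mL kanamycin (for M13KO7 or VCSM13), omitting glucose because it represses display. Shake overnight at 30 °C.

Clear the supernatant, add a quarter volume of 20% PEG 8000/2.5 M NaCl, chill on ice for an hour and spin. Resuspend in PBS and precipitate again. Titer by infecting log-phase TG1 and plating on ampicillin, alongside uninfected cells. Expect 10^12 to 10^13 cfu/mL.

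For round one, use 10^11 to 10^12 cfu, precleared on streptavidin beads, with about 100 nM target. Block with BSA, since milk contains biotin. Titer the output against a no-target control, but expect clear enrichment only by round two or three.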